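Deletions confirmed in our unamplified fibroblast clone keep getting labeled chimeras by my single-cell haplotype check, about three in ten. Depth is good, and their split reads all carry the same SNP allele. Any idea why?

Most likely your check demands perfect linkage, so one read wrongly counted as reference rejects a real deletion. Since the split reads agree on one allele, the rejection probably comes from apparently intact reads carrying that same allele. A read that barely crosses a breakpoint, or ends within microhomology, often aligns without a gap or gets clipped in the wrong place. That haplotype then looks both deleted and intact, just like a chimera.

Open ten rejected sites in IGV, group by SNP allele, show soft clips, and find the reads your script scored as reference. If they stop near a breakpoint, realign each pair against both the reference and the reconstructed deletion allele. Count it only if it clearly favors one, with about 15 to 20 bases beyond any microhomology, and ignore the rest.

If those reads really contain the deleted sequence, check for mismapping from repeats, which a mapping quality cutoff of 30 should reduce, or slippage in tandem repeats, which need their own threshold. Convincing intact reads concentrated in one cell would suggest a doublet or contamination.

Some strays will remain, so allow one reference read on the deletion haplotype, but no deletion reads on the other. This admits more artifacts, so set minimum read support per cell. Fit candidates per phaseable position at each read count as a constant (real deletions) plus an exponential decay (errors), and take the lowest cutoff giving under 10% estimated false calls.

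The best tolerance may vary with depth and chemistry. Rerun with zero and one conflict allowed on the confirmed deletions alongside calls absent from the clone, which will be mostly artifacts, to check that you still reject chimeras.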